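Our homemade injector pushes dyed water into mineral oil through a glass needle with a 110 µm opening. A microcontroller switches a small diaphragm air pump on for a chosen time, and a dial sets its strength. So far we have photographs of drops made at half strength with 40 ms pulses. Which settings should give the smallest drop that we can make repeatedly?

Liquid emerges only above the capillary pressure 2γ/R, where γ is interfacial tension and R is meniscus radius. The pump needs time t₀ to reach it, so a pulse of length t delivers V ≈ Q(t − t₀), with Q the mean flow. Weak drive probably makes t₀ long and erratic, forcing longer pulses and roughly doubling the smallest repeatable volume.

Therefore, start at maximum pressure and 10 ms. Shorten by 1–2 ms until replicate shots fail or scatter sharply, then step back. Evidence is limited, so confirm with fresh drops.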